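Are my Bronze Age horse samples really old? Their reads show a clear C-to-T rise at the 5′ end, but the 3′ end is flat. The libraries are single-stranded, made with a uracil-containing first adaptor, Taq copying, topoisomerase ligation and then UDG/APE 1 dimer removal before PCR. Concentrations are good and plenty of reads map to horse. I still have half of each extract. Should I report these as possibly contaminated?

Remake one library before doubting the horses, swapping the adaptor's uracil for a dSpacer (a stable abasic analogue) and dropping UDG and APE 1. Keep your polymerases uracil-tolerant.

UDG also acts on deaminated sample bases, and copying beforehand doesn't guarantee protection. The result can be just what you describe: healthy libraries with only 5′ damage. The asymmetry is unexplained and the evidence is limited, so compare both preparations from the same extract. If 3′ C-to-T returns, the preparation was responsible. The dSpacer still curbs dimers, though less well with very little DNA, so include a blank.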